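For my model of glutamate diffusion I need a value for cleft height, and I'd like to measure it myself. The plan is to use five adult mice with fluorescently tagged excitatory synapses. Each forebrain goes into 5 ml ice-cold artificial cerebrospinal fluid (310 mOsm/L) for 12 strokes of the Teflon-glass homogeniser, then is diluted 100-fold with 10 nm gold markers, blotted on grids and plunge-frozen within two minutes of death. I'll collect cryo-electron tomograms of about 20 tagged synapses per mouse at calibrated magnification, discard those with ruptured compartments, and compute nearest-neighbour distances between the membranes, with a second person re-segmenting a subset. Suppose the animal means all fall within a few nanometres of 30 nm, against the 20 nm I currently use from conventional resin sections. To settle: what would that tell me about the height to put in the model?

Your tomograms locate the two bilayers directly in hydrated material, whereas resin sections show stain after fixation and dehydration, which can shrink extracellular gaps. The first thing to settle is which boundaries you measure. Distances between bilayer centres exceed the aqueous gap by roughly 5 nm, so a true 20 nm cleft could read as 25 nm. That matters for your model, but would not by itself give 30 nm.

Could homogenising or blotting supply the difference? They would have to leave clefts about half as wide again, consistently across five animals. The membranes are joined by many adhesion complexes, which is why they stay together through homogenisation, and shear does not persist once it stops. Damage should mainly give torn compartments, which you exclude, or peeled edges and erratic widths. Blotting can flatten large compartments, but the measurable clefts are seen edge-on, so it acts mainly along the cleft rather than pulling it open. With near-physiological osmolarity and rapid freezing, a uniform 10 nm expansion is unlikely, and you can check your existing tomograms for a trend with ice thickness.

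I would take the result as good evidence that 20 nm is too narrow for these synapses, most likely through resin processing. Use about 30 nm if you measured between the facing membrane surfaces, or about 25 nm if you measured between bilayer centres. Use the spread between synapses for your sensitivity analysis. At 30 nm, the same glutamate release gives about two-thirds of your present concentration once it has mixed across the cleft.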